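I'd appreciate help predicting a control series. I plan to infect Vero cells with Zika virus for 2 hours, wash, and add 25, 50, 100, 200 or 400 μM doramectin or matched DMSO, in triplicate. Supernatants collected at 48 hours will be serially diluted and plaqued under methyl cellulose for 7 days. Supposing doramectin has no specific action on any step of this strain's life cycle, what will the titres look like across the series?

A yield assay measures how much infectious virus the cells release, so it depends on their staying healthy for the full 48 hours. Anything that damages them lowers the titre, whether or not it acts on the virus. Doramectin is a very lipophilic avermectin, and this class generally harms cultured mammalian cells at roughly ten to a few tens of micromolar over such exposures. Your series starts around that range and goes far beyond it.

I would therefore expect titres to fall well below the DMSO controls even without any specific antiviral action. At 25 μM the reduction may be partial or already large. By 50 to 100 μM, substantial rounding and detachment are likely, and the highest doses could give losses of several logs or no detectable plaques. The exact threshold depends on serum content and cell density. Doramectin is also poorly soluble in water, so precipitation may flatten the upper end of the curve. The DMSO wells should stay near untreated titres provided the solvent remains below roughly 0.5%.

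The result could look just like dose-dependent inhibition, and matched DMSO cannot tell the two apart. Run uninfected cells alongside, with identical doses, medium and timing, measure viability by ATP content or cell counts, and inspect for precipitate. Extend the series down to about 0.5 μM, and interpret a titre reduction as antiviral only where viability remains around 90% or better.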